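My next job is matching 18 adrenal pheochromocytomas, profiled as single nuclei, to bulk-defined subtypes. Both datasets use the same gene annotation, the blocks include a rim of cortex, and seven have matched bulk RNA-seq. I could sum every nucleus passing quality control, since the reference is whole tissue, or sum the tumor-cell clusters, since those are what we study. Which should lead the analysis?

Mismatched gene models are the familiar nuisance in such comparisons, but the shared annotation disposes of that.

The first option assumes that having the same ingredients means having the same recipe. Yet whenever a mixture is subsampled and taken apart, its components can come back in different shares, and the total starts to resemble other mixtures rich in whatever was favored.

For me, that could be cortex. A block yielding many cortical nuclei could land beside reference samples contaminated with normal adrenal, and I'd lose its real subtype. Uneven sampling, recovery and RNA content are probably behind this kind of shift. Experience elsewhere is mixed, so I need evidence from our own material.

The tumor-cell sum will lead, whole-tissue reference notwithstanding. I'll confirm that those clusters are neoplastic using markers and inferred copy-number changes, drop cortical, sustentacular, stromal and immune nuclei, and add up raw counts without integrating by patient. The complete sum will be a comparator, and any reference cluster defined by cortex will count as contamination. Before releasing labels, I'll see which construction puts the seven paired tumors closer to their own bulk profiles.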